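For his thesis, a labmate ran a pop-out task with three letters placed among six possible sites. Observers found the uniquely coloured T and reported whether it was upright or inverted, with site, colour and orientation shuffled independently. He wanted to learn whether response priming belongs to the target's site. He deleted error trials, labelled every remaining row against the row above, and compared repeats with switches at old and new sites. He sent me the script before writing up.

The script cannot settle his question. Even a tightly estimated zero at new sites would describe only the latest response, whereas earlier ones may carry over to other sites. That possibility rests on little evidence so far, but his logs can test it.

He should first restore the deleted rows, since removing them scrambles the lags. He should code eight lags of response match, colour match and what occupied the current target's site, and only then exclude errors. All lags belong in one mixed regression, with response-by-occupant interactions and effects varying by observer.

The key quantities are the new-site benefit at lag one, its mean over an older window fixed beforehand, and their difference. Strict specificity requires both benefits to be demonstrably negligible.

He should then substitute Σ R_k × λ^(k−1) × g(d_k) for the response terms. Here R_k is ±0.5 for match or mismatch, λ is retention and d_k is target separation. Flat, same-site-only and exponentially declining versions of g should be fitted per observer, ranked by AIC, and checked against unseen blocks and the observed lag curves.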